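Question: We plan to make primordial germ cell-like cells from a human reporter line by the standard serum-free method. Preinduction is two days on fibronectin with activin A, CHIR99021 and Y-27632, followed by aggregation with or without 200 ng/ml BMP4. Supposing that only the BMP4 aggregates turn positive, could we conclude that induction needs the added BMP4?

Best answer: Your untreated group has been through an earlier treatment, so check what that supplied. When a previous step delivers the factor under test, the control is already dosed, and the factor looks less important than it is.

That probably explains why white rhinoceros induced pluripotent cells, preinduced with BMP4 and a WNT agonist, can form germ cell-like cells with no further BMP4, and can even do worse with more. There, zero is a candidate working dose.

That explanation needs BMP in the earlier step, however, and your preinduction has none. Your cells first receive it at aggregation. Keep 200 ng/ml, use the BMP4-free aggregates as your negative control, and confirm germ cell markers as usual. The result you describe would show that induction needs added BMP4 under these conditions.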